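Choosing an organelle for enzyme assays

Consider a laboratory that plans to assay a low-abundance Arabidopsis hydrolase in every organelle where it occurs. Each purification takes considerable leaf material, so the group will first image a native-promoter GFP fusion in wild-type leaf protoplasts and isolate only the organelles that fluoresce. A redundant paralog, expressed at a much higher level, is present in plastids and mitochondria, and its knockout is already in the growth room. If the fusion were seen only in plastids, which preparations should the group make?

The choice of preparations depends on a complete list of candidate organelles, and a wild-type image can leave one out. In Arabidopsis leaf protoplasts, mitochondrial BOLA1-GFP is undetectable at native expression while its more abundant paralog BOLA4 is present, even with the plastid signal saturated. Removing BOLA4 or using a strong promoter makes it visible. The hydrolase could be subject to the same effect, which should be checked before mitochondria are dropped.

1. Introduce the native-promoter fusion into wild-type and paralog-knockout protoplasts in the same session. This is the central comparison.
2. Introduce a strong-promoter version, driven for example by UBIQUITIN10, into wild type. Prepare a tagged-paralog positive control and a dye-only sample.
3. At 24 hours, apply 200 nM MitoTracker Orange for 3 minutes and wash twice.
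4. Collect single confocal sections exposed for mitochondria, with equal settings across genotypes. Score the fraction of cells whose mitochondrial GFP exceeds the dye-only threshold.
5. If the genotypes differ, confirm the role of the paralog by untagged add-back or a second allele, and measure the hydrolase transcript in the knockout to check for induction.
6. Tabulate each location with the condition that revealed it.

A positive result in either added test makes mitochondria worth isolating. It would more likely than not reflect a small resident population, but a protein can be diverted in a mutant or overflow when overproduced. The wild-type preparation should therefore be examined for the hydrolase itself, by a specific antibody or distinguishing peptides, with markers for plastid contamination. Activity alone would not identify it, because the redundant paralog is there as well.

The group should purify plastids, and add wild-type mitochondria if either test labels them. If both tests are negative and the positive control works, it should proceed with plastids and record mitochondria as undetected in all three conditions.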